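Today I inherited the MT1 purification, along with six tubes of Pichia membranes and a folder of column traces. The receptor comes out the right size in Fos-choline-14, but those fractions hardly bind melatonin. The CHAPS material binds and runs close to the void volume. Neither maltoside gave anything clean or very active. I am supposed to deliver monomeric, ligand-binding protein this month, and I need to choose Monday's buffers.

I need both detergents. My instinct is to use plenty of gentle CHAPS and taper the Fos-choline-14, but CHAPS-rich mixtures restore the oligomers. Fos-choline-14 makes the micelles, so CHAPS can protect binding well below its own critical micelle concentration of about 0.5%.

I will extract with 0.25% Fos-choline-14 plus 0.1% CHAPS (w/v), then use 0.1% of each for affinity and size exclusion. At neither stage will CHAPS outweigh its partner. Since oligomers bind too, I will assay the monomer fractions specifically and check their size by negative stain.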